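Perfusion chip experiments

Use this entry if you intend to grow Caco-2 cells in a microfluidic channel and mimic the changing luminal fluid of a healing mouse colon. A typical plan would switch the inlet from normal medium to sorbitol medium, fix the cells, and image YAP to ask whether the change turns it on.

YAP's response to strong osmotic stress doesn't reliably predict its response to mild stress. Phosphorylation increases in HEK293T cells at 0.4 M sorbitol, but decreases via OXSR1 in HeLa cells after 20 minutes at 0.1 M. For perfused Caco-2 cells, the latter condition is a starting point to verify.

1. Fill the test reservoir with 0.1 M sorbitol in medium. The addition in mM should approximate the injury-related increase in mOsm/kg, which is about 100 in regenerating mouse colon.
2. Keep confluence, serum and flow equal across channels, since each can affect YAP.
3. Perfuse separate channels with 0, 0.1, 0.2 and 0.4 M, counting 20 minutes from arrival at the cells, then blot for phospho-S127 and total YAP. Laboratories report conflicting responses, so you need the direction in this device.
4. Collect RNA from duplicate channels for CTGF or CYR61. Nuclear YAP can coexist with raised inhibitory phosphorylation, so images alone can mislead.
5. Run the imaging experiment at 0.1 M, and interpret it alongside those transcripts.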